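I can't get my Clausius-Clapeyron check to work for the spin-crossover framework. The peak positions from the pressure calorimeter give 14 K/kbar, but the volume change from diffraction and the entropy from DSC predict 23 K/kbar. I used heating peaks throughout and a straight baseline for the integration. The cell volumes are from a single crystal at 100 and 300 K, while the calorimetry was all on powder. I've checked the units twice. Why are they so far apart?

Your volume change is probably too large, because the difference between 100 and 300 K includes 200 K of ordinary thermal expansion. The relation dT/dp = ΔV/ΔS needs only the jump at the transition. Your numbers would agree if that jump were about 60% of the value you used, which is quite plausible for a framework that expands by a few percent over this range.

To fix it, collect unit cells every 10 to 20 K, with closer points near the transition. Fit the low-spin and high-spin branches separately, extrapolate both to the transition temperature, and take the gap there. Ideally, use the calorimetry powder, since its solvent content and switching fraction may differ from the crystal's. For a quick test, two cells just either side of the transition will do.

The next suspect is an underestimated entropy, which also raises the predicted slope. A straight baseline with tight limits loses the tails, so reintegrate over a wider window with a sigmoidal baseline. The entropy would have to rise by about 64% to close the gap alone, so this is more likely a contributor. For iron(II), spin multiplicity gives 13.4 J/(mol K), and totals are typically 40 to 80 J/(mol K). Incomplete switching in the powder also lowers the value, so measure the fraction by magnetometry and correct for it. Make sure both quantities refer to the same amount of material, allowing for Z and solvent.

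Using heating peaks matters if the hysteresis changes with pressure. Fit the cooling peaks too, and compare the prediction with the slope of the midpoints, using the low-pressure region if the line curves.

If a gap survives all that, look at the pressure medium. Gas or small liquid molecules entering the pores change the effective volume and entropy of the transition, so ambient values no longer apply. Repeating a few pressures with fresh powder, encapsulated or in an oil too bulky to enter, would settle that. With gas, the change may outlast venting, so check the recovered powder by ambient DSC and diffraction. If it has changed, use its own volume jump and entropy per active mass, and fit the slope to pressurised points only.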